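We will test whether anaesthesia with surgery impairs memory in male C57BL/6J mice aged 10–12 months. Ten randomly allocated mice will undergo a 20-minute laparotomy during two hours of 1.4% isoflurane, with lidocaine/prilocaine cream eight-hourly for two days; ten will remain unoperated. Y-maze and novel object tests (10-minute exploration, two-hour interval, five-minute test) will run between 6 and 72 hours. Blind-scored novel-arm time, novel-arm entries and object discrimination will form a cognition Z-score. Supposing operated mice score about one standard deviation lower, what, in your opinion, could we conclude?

Y-maze and novel object tests were developed in healthy rodents, and they rely on an animal that moves freely, explores and prefers novelty. Middle-aged C57BL/6J mice normally meet those requirements, so the question is whether they still do after laparotomy.

Lingering sedation is an unlikely explanation. Isoflurane is exhaled rapidly, and mice usually walk within minutes, leaving little direct drug effect by six hours. Wound pain is more credible, since the cream numbs the skin better than the abdominal wall. Some reduction in activity during the first day is plausible, although it should fade over the next two.

The size of that effect matters. Novel-arm entries depend directly on movement, but novel-arm time and object discrimination mainly reflect how exploration is divided, and a slower mouse that remembers can still favour novelty. As a rough illustration, if entries vary by 25% among controls, a 25% fall in activity lowers that component by one standard deviation but the three-component average by only a third of one. Producing the whole deficit would take a much larger slowdown, or mice that sat in the start arm and barely sampled the objects. That is unlikely across the testing window after a brief laparotomy, and it would be obvious in total arm entries, distance travelled and object exploration time, all available from the same sessions.

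The reasonable conclusion is that anaesthesia with surgery probably impairs short-term spatial and recognition memory during the first three postoperative days in these mice. The activity measures and separate components should be reported alongside the Z-score, since a deficit confined to entry counts or the six-hour test would weaken that reading. The result applies to the combined procedure, without separating isoflurane from surgery or showing lasting impairment.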